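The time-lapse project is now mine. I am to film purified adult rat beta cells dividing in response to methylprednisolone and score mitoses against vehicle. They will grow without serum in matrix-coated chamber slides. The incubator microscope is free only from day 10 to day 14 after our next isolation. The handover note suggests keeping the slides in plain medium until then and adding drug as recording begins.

The drug has to go in long before the camera starts. By day 6, these cells can be alive yet no longer divide in response to glucocorticoids, so an uneventful film after day 10 dosing would not show that the steroid is inactive. Exposure begun by day 3 works and, if maintained, keeps recruiting cells for roughly two weeks. I will therefore start 1 µM methylprednisolone or vehicle on day 1 in the ordinary incubator, refresh both every three days, and carry on treating throughout the recording.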